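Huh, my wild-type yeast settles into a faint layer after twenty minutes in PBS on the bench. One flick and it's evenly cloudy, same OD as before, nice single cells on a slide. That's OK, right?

Yes, that's completely normal. Yeast cells are denser than PBS and can't swim, so a faint layer after twenty minutes is just gravity. Easy resuspension, an unchanged OD and single cells on the slide give you no reason to suspect flocculation or lysis.

Just mix immediately before each OD reading or aliquot, and every few minutes if you're filling a plate, so that the first and last wells get the same number of cells.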